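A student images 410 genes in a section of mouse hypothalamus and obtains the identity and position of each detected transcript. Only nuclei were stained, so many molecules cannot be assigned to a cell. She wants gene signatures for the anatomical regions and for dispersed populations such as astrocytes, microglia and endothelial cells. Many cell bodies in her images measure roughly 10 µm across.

A cell type's genes vary together across patches of tissue, even mixed patches, provided each holds enough transcripts. Independent component analysis (ICA) of square bins exploits this.

**1. Should her bins match the cell bodies?**

No. Such bins hold sparse fragments, and ICA may treat single genes as sources. She should begin near 40 µm, where it can still unmix dispersed populations as multigene signatures.

**2. How does she settle the width?**

She grids at 10, 20, 30, 40, 60 and 90 µm, discards bins below five transcripts, applies sctransform and extracts about 100 FastICA components. She makes each component's most extreme weight positive and retains those with kurtosis above 3. Contributors satisfy |loading − mean loading| / standard deviation ≥ 3. She plots the fractions of components with one and with at most three contributors, then chooses safely above their steep rise while preserving the regions she needs.

**3. Could she simply pick the most reproducible fit?**

No. One abundant gene can form a very stable component. She needs to see several coherent markers for each expected cell type.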